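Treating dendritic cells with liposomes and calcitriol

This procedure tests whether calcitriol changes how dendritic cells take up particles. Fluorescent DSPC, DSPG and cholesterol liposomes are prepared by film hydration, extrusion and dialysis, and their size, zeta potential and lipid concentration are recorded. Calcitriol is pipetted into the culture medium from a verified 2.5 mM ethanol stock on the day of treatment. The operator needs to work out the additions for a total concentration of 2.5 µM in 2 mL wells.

Use ordinary dilution arithmetic for this procedure. A large correction is needed when calcitriol is dried into the lipid film and carried through extrusion and dialysis. In that case, cholesterol-containing DSPC vesicles of either charge keep roughly 2%, against roughly 60% for similar-looking DOPC vesicles, although these values have a narrow evidence base and need checking by chromatography. Here the calcitriol goes straight into the medium and never meets the extruder or dialysis membrane, so that loss cannot occur.

1. Bring a stock aliquot to room temperature, capped and shielded from light. Calcitriol is light sensitive, and evaporation of ethanol would raise its concentration.

2. Calculate stock volume as target concentration × culture volume / stock concentration. For each well, 2.5 µM × 2,000 µL / 2,500 µM gives 2 µL. Apply no retention factor, because doing so would overdose the cells.

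3. Prepare enough treated medium for all replicate wells at once, and use it promptly. A larger volume of ethanol is easier to pipette accurately, and a shared mixture keeps replicates alike.

4. Add liposomes according to their recorded lipid concentration, counting their volume within the 2 mL. Every uptake well needs the same particle dose for a fair comparison. Keep the DSPC formulation, since these vesicles are not required to carry the drug.

5. Set up control wells with the same liposomes and 0.1% ethanol, so that solvent effects are not credited to calcitriol. Include treated and untreated cells without liposomes to establish background fluorescence.

6. Record the treatment as 2.5 µM total calcitriol, added from ethanol, together with the stock lot and lipid dose. This tells later readers how the drug reached the cells and why the calculated concentration applies.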